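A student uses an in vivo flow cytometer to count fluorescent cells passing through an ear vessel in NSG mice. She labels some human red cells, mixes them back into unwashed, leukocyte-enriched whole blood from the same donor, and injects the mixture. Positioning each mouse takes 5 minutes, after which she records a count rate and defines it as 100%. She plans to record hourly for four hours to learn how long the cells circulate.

Question 1. Does her first recording represent the entire dose?

No. Some human cells are sequestered while she positions the mouse, so she starts recording in the trough.

Question 2. Which way should her normalized trace move?

It should tend to rise beyond 100% over 2–4 hours, probably through release of those cells. The initial fall is already over, whichever instrument she uses.

Question 3. How can she verify this, given the limited evidence?

She should position the mouse first, inject through a catheter, and record continuously, looking for an early peak, a trough and a later rise.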